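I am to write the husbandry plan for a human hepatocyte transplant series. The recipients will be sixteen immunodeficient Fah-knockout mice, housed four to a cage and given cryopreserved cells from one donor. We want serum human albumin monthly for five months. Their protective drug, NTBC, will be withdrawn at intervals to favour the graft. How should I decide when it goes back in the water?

My first thought is to restore it when weight falls. That means adopting someone else's warning sign, and such signs carry assumptions about how fast the original animals declined. In a host that fails sooner, the warning promises time that isn't there.

Fah-knockout rats have this trouble. They typically survive only about ten days without NTBC, and their weight follows liver injury unreliably, so they need rescue on fixed, previously calibrated dates.

For that error to arise, though, the rule has to leave the animals it suits. Mine are mice, the species it comes from. They survive withdrawal for four to eight weeks, and weight-guided cycling works in them.

I'll record baseline weights, weigh regularly during withdrawal, and restore NTBC at our approved weight-loss threshold, with the ordinary clinical checks.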